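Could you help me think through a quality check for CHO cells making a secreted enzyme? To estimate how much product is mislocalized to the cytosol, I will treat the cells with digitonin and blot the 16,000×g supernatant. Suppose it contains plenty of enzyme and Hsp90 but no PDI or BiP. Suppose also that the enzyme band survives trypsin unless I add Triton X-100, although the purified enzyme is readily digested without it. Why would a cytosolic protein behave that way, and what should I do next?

The telling detail is that trypsin needs detergent to reach an enzyme it otherwise digests easily. That is how protein enclosed by a membrane behaves.

In digitonin-permeabilized mammalian cells, small membranes sediment poorly at 16,000×g and can carry cargo into the supernatant. PDI and BiP check for ER rupture, but say nothing about membranes that lack them. Your band is thus only an upper bound on the free enzyme extracted. Where the membranes come from is unsettled. They may be transport vesicles or organelle fragments made during handling, and a faster spin removes either.

I would proceed as follows.

1. Permeabilize a fresh sample. A workable recipe is 2×10^6 cells in 100 µl of buffer with 0.01% digitonin for 10 minutes on ice.
2. Spin at 16,000×g for 10 minutes at 4°C, saving the pellet and some supernatant.
3. Spin the remaining supernatant at 100,000×g for 30 minutes at 4°C and keep both fractions. This is the essential step, since it clears detectable carryover while free protein stays dissolved.
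4. Blot equal cell equivalents for the enzyme, Hsp90, PDI, BiP and ERGIC-53, a membrane protein that can expose carryover missed by the ER markers. Of the four markers, only Hsp90 should remain in the last supernatant.
5. To confirm that pelleted enzyme is enclosed, and not surface-bound or in large complexes, gently resuspend it and try 0.3 mg/ml trypsin for one hour at 4°C, stopped with 4 mM TLCK. Keep your detergent and purified enzyme controls.

The enclosed share can be anything up to the whole signal, so measure it for your product. If an appreciable share pellets, make the fast spin routine and count only the cleared supernatant as free extracted enzyme.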